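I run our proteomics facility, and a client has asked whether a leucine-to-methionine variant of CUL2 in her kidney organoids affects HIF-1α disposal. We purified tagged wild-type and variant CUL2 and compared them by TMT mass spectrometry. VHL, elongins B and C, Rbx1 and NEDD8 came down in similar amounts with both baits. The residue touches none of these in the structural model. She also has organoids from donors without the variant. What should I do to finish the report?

Your spectra establish that the complex forms. They leave open whether VHL captures HIF-1α, and a subtle scaffold change away from known contacts can weaken that step while sparing everything you counted. The precedent is narrow and its structural basis unknown, so her variant may still be fine.

Start with cells given empty vector, wild-type CUL2 or variant, at matched expression and a nonsaturating dose where wild type clearly lowers HIF-1α. From normalized abundance S, calculate (S_vector − S_variant)/(S_vector − S_wild-type). Full activity gives one, and no activity gives zero.

The most valuable change is to make VHL the bait in those three conditions. Keep oxygen constant and block the proteasome briefly, since surplus substrate left by a faulty ligase could conceal poor binding. Quantify HIF-1α peptides relative to VHL peptides. A lower ratio with variant than with wild type points to defective recruitment.

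Also ask her to deplete CUL2 and VHL, one at a time, in both kinds of organoid. If depletion works but HIF-1α accumulates only in the controls, report that the pathway appears already inactive in the carrier.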